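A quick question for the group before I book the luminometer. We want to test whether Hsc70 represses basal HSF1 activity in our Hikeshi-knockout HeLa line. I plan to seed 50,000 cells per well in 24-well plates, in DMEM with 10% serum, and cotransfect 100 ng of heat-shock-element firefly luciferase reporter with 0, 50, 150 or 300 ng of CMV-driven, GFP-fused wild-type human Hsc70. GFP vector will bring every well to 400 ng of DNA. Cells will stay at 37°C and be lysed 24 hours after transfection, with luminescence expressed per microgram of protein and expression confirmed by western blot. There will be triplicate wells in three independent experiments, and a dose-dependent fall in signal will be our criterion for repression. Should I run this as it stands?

My zero-dose wells get 300 ng of GFP vector and my top-dose wells get 300 ng of the fusion, so total DNA matches. Assuming the vector also uses CMV, promoter competition is matched too. Normalizing to protein won't correct transfection efficiency, but replication should handle random variation, and luciferase is usually sensitive enough to detect basal activity.

The wells also differ in how much chaperone surrounds the reporter enzyme. Firefly luciferase is an Hsp70 client, so extra Hsc70 could change its folding or turnover, and making a large fusion could depress expression generally. Either could shift light per microgram without involving HSF1. That is only a risk, but my criterion cannot distinguish it from a change in transcription.

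Then I have to ask whether the wells will differ where it matters, in the nucleus. Hikeshi is the nuclear import carrier for Hsc70 and Hsp70, and I am adding wild-type Hsc70 to cells that lack it. Its role is most prominent during heat shock, so some Hsc70 may enter by other routes at 37°C, but I can't count on that. The fusion is roughly 100 kDa, too large to diffuse in efficiently. I could therefore load the cytoplasm while barely changing the Hsc70 available to promoter-bound HSF1. The western would show a convincing dose series either way, and a flat reporter curve would not tell me whether Hsc70 fails to repress or simply fails to arrive.

I'm fairly confident that this ambiguity is serious enough not to run it as it stands. I'll add a matching dose series of GFP-Hsc70 carrying a classical nuclear localization signal, which bypasses Hikeshi and whose location I can see by its fluorescence. I'll also run both series against the same firefly reporter with mutated heat shock elements, and count only an element-dependent fall as repression.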